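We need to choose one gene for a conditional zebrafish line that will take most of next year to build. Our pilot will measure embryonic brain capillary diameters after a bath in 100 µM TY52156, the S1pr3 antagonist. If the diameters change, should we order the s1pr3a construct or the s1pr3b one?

You may need s1pr1 instead. Despite its mammalian label, TY52156 behaves like an S1pr1 blocker in these capillaries, and at 100 µM it rescues overexpression of S1pr1 but not S1pr3a. Its selectivity in capillaries and its action on S1pr3b remain unsettled.

First make verified knockout embryos for the three candidates, which takes days to weeks. Measure diameters in these and in controls with vehicle and 1, 10 and 100 µM drug. Hold the order until the drug mimics one knockout and adds nothing to it, then build that line.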